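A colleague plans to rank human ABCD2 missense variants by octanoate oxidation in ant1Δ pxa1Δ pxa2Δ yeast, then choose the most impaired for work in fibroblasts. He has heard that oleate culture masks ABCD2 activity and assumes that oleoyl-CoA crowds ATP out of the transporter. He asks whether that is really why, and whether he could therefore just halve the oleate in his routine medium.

Oleate growth does mask ABCD2, so harmless and damaging variants could look alike. Competition is a likely explanation, supported indirectly by C22:0, a precursor of an ABCD1 substrate, lowering oxidation and peroxisomal ATP in ABCD1-expressing cells. However, the carbon source might instead change transporter abundance or which cofactor is limiting. Halving the oleate is a gamble, whereas ethanol reveals ABCD2 whatever the mechanism. He should grow the variants, wild type and empty vector overnight on ethanol at 28°C, then rank variants by how much of the wild-type gain they retain.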